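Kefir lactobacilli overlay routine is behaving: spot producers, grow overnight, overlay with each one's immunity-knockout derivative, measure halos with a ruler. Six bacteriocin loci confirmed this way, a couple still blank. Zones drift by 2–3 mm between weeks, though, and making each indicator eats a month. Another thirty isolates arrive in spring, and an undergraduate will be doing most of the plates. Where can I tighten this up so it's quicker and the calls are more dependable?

The biggest saving is to stop making a knockout for every isolate. Sequence the newcomers, group their loci using BAGEL or antiSMASH, and screen against a fixed panel of Latilactobacillus sakei, Listeria innocua and your existing knockouts. For new loci, express the candidate immunity gene in a sensitive indicator and look for protection against an empty-vector control. Save knockouts for novel or ambiguous cases.

A drift of 2 to 3 mm is ordinary for overlays. To reduce it, use 20 ml base plates, 5 µl spots at a set OD, and 5 ml of 0.7% agar at 45°C containing about a million indicator cells per ml. Fix the incubation times and freeze single-use indicator aliquots. Buffered MRS with only 0.2% glucose limits acid halos.

Give the undergraduate a spotting template with a reference producer and a nonproducer on every plate. Have them photograph plates with a scale and measure from colony edge to halo edge. Call a positive when it beats the nonproducer on three separate days and proteinase K spotted alongside cuts into the halo. Your six confirmed producers make a good blinded training set.

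Record the blanks as "not detected", then retry at 25 and 30°C, with the predicted inducing peptide or in coculture, since many loci stay silent without induction.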